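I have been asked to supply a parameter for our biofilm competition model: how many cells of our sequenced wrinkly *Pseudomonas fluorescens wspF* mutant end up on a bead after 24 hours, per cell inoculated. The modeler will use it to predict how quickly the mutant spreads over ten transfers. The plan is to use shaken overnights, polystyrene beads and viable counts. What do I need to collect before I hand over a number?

The model will treat my number as a property of one genotype and apply it ten times over, so I need to know whose colonies I am counting. A wrinkly *wspF* culture of this species can give about a third smooth colonies after a shaken overnight and a day with beads. That figure is only a bench observation on one clone whose initial purity wasn't measured, so I won't use it as a correction factor. But dividing total output by total input could give the modeler a mixture's behavior under the mutant's name.

I can't rely on the bead to sort things out, either. In mixed populations under daily bead transfer, smooth genotypes dominate and *wspF* drops to a small minority.

I therefore need colony types at both ends.

1. I'll grow three overnights, each in 2 mL Queen's B with two 7 mm polystyrene beads, at 28°C and 150 rpm.
2. I'll sonicate for 10 seconds at 30% amplitude, then dilute and plate a sample of each inoculum.
3. I'll pass each overnight 1:100 into fresh medium with two beads for 24 hours under the same conditions.
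4. I'll vortex one bead in phosphate-buffered saline for 2 minutes and plate dilutions on half-strength T-soy agar.
5. I'll score smooth and wrinkly colonies at both stages, converting to colony-forming units (CFU) per mL as colonies × dilution factor ÷ mL plated.

Multiplying by the transferred volume gives the CFU inoculated, and multiplying by the harvest volume gives the CFU per bead. A wrinkly clump makes just one colony, so I'll label the units as CFU instead of cells.

The modeler will get wrinkly CFU per bead divided by wrinkly CFU inoculated for each replicate, with wrinkly and total counts from both stages beside it to show the population in which it was measured.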